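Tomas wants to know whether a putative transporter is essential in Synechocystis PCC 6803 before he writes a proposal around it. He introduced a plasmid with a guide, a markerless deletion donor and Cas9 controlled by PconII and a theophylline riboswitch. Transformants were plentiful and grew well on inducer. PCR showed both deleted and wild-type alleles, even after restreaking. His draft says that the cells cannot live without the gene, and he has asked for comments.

Most people would restreak again on more theophylline and, if the wild-type band remained, call the gene essential. That conclusion requires an editor capable of removing every copy of a dispensable gene, and Tomas has not shown that he has one.

Synechocystis carries roughly twenty chromosome copies. PconII designs can spare transformants while making too little induced Cas9 to finish the edit. His healthy growth on inducer fits weak cutting, so the mixed bands may say nothing about the transporter. I would ask for the following work.

1. Rebuild the cassette as Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9. This is the decisive change, since it provides strong induction with little leak. Riboswitch C is no substitute, being weak yet leaky.
2. Use donor arms of about 350 bp, and add PnrsB driving LVA-tagged MazF for later plasmid removal.
3. In parallel, prepare a control lacking Cas9 expression and a similarly sized deletion of a known dispensable gene. The design has been tried at few loci, and efficiency varies with the edit.
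4. Select without inducer and confirm that transformants are plentiful.
5. Bring three fresh colonies separately to OD730 0.2, and plate fivefold dilutions with and without 0.25 mM theophylline. If little killing occurs, check for escape mutations and try another guide.
6. At 10–14 days, test green survivors for the wild-type allele, and return mixed colonies to inducer.
7. Cure any segregated mutants on nickel, and confirm plasmid loss before measuring growth.

A fully segregated, viable deletion would show that the gene is dispensable under these conditions. If the control gene segregates while the transporter resists several effective guides, essentiality becomes plausible. He should then test whether a guide-resistant copy supplied elsewhere permits deletion. Until then, the proposal should say only that segregation was incomplete.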